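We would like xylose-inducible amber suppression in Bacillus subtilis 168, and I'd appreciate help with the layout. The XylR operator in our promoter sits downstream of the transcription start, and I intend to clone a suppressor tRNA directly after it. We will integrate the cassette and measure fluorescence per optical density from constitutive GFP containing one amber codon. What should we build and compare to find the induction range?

Build a version with a hammerhead ribozyme between the operator and the tRNA. Leave the operator in place, pair the ribozyme's 5′ arm with the tRNA's initial bases, and have it cleave immediately before the first of them.

My reason comes from E. coli. There, joining supP to the transcribed operator of the LldR promoter can destroy suppression, even though RNase P handles natural leaders, and the ribozyme rescues it. Whether your Bacillus fusion behaves that way is an open question, but it has the same layout. Adding a natural leader would also need testing.

Use a suppressor-free strain with normal release factors, and confirm that the amber position tolerates the inserted amino acid. Read the direct fusion, the ribozyme version, a constitutive suppressor and a no-suppressor control, each with and without xylose.

If all stay dark, fix the assay. If only the constitutive control responds, revisit the promoter and ribozyme. Retain the direct fusion if it gives plenty of induced signal over background with tolerable leak. If it falls short and the ribozyme version responds, measure your induction range with the ribozyme version.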